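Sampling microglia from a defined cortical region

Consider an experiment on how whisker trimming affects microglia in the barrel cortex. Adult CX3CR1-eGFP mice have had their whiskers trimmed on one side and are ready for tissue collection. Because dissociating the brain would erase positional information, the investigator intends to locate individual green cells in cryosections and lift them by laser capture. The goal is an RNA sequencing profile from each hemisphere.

Such profiles arise from cells that are frozen, sectioned, dehydrated and only then selected by eye. The reporter must remain visible throughout. Untreated frozen tissue generally fluoresces weakly, while even moderate aldehyde fixation sacrifices RNA yield and integrity.

The decisive step is to treat the unfixed brain with sucrose before freezing. The animal receives a perfusion of 20 ml of phosphate-buffered saline, then 20 ml of 20% sucrose in that buffer. The brain rests overnight in cold, buffered 30% sucrose and is frozen in isopentane at −40 °C. Bright cells then withstand dehydration, and RNA integrity numbers can exceed 8 despite the soak.

Sections are cut at 8 µm and passed through 70%, 95%, 100% and 100% ethanol for one minute each, followed by two five-minute xylene baths. After at least an hour under vacuum, they allow three hours of capture. Roughly 400 cells make one sample.

Because the evidence comes from one laboratory, new users should inspect a fully dried slide and measure RNA integrity in its residual tissue before committing their animals.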